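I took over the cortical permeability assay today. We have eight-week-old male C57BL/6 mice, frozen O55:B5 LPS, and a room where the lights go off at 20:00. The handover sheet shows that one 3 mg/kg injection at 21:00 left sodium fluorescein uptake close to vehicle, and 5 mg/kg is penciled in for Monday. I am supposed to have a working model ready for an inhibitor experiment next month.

Both entries rely on just one injection, which may leave me no workable dose: 3 mg/kg is too weak, and 5 mg/kg can kill. Repeating a smaller amount offers a better chance of consistent leak with survival. I will give 2 mg/kg intraperitoneally at 21:00 on Monday and Tuesday, using Monday's weights, then inject fluorescein at 21:00 on Wednesday. This has not held in every lab, so I will start with a few mice, watch humane endpoints, and confirm that they survive and show higher uptake than vehicle controls dosed alongside them.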